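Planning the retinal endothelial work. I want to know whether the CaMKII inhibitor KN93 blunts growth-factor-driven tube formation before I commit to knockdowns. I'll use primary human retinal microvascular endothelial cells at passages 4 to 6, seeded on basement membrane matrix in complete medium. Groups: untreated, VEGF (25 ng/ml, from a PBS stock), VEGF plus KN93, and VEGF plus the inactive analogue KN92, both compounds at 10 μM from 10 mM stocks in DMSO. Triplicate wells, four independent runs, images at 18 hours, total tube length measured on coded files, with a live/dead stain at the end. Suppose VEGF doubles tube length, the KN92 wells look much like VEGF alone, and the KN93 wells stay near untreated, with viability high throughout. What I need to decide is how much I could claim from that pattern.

Total tube length reflects cells surviving, spreading and joining into cords, so anything that impairs those processes could resemble inhibition of VEGF signalling.

Solvent is one candidate, since the VEGF-only wells lack DMSO. However, both compounds bring 0.1%, and the KN92 wells respond fully. That comparison excludes a meaningful solvent effect, while high viability argues against killing.

KN93 might also slow network formation generally. This would require roughly halving it in living cells, which is possible and would leave the observed blunting real, but would change its interpretation. A KN93-only group would show whether basal formation is spared.

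Finally, KN93 interferes with calmodulin-dependent activation and can affect targets besides CaMKII. KN92 controls for only some of these, so the pattern could occur without CaMKII involvement, although that kinase remains the leading explanation. The planned knockdowns address exactly this uncertainty.

The pattern would support the claim that 10 μM KN93 largely prevents the VEGF-associated increase in tube formation in these cells, without appreciable cell death and independently of solvent or effects shared with KN92. It is consistent with a role for CaMKII and justifies proceeding to knockdowns, while claims of VEGF selectivity or a definite CaMKII requirement should await that work.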